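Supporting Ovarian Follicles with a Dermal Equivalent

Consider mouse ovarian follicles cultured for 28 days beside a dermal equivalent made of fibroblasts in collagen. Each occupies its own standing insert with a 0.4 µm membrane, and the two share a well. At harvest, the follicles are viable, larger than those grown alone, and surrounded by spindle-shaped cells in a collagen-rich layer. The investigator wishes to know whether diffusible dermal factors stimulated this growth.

The origin of the surrounding layer must be established first. Fibroblasts can reach an adjacent insert within about three weeks and embed its contents in cells and matrix. Such specimens may remain healthy while gaining size, DNA and collagen that are not their own. Crawling along the shared floor is a possible route, but none has been proven. The evidence comes from microscopy without lineage tracing, and findings differ among laboratories, so each system needs its own check.

The essential measure is a lasting marker of the source. Build the dermal equivalent with stably fluorescent fibroblasts, or exploit a difference in species, sex or genotype. Dyes dilute over weeks, and neither morphology nor collagen I separates immigrant cells from native outgrowth.

Prepare two controls: follicles beside cell-free collagen, and dermal tissue beside an empty insert. Colonization of the empty insert demonstrates crossover. Its absence is inconclusive, since follicles might attract cells.

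Examine the floor, insert walls and follicles at least weekly, recording whether enlargement precedes cell arrival. Where visibility is poor, fix spare wells near days 14 and 21.

On day 28, image the follicles undisturbed, because handling can remove evidence. Apply a nuclear stain to the well floor and both sides of the membranes. Then perform the decisive test by assaying the follicles, including their surrounding layer, for the source marker. Dermal tissue and unexposed follicles serve as positive and negative controls. Interpret bulk measurements only afterward.

State the proportion of wells with crossover, and calculate the effect both including and excluding them. Where crossover occurs, try hanging inserts or a new plate at every medium change, and verify again.

Finally, treat follicles with filtered conditioned medium. A reproduced benefit supports contact independence, whereas a negative result may reflect labile factors or reciprocal signaling. Without verified separation, conclude only that co-culture improved growth and that contact was not excluded.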